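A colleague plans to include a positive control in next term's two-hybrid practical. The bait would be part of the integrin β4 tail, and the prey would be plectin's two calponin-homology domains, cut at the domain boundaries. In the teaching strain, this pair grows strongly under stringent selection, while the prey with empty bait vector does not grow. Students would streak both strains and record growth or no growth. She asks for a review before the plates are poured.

The plan is sound. Domain-boundary preys become a concern when a faint or absent signal could hide an interaction, as with paralemmin-1 and βII-spectrin, where a prey lacking the first calponin-homology domain stays weak until the first helix of the second is removed. That is the reason for adding a helix-trimmed prey to mapping panels.

Her plectin prey, however, is already strong and specific, and the students only have to detect the interaction. Another construct would change nothing that they record. She should keep the prey, keep the empty-vector streak beside it and pour the plates.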